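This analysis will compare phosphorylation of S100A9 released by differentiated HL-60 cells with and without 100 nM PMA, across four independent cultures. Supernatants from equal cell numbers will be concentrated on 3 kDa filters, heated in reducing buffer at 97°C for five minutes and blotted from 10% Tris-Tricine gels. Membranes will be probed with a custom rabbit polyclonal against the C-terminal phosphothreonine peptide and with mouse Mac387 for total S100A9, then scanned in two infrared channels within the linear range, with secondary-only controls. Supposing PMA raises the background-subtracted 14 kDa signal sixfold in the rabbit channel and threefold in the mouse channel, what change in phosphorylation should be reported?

We are borrowing a method usually applied to cell lysates, where it relies on the protein being recovered, denatured and recognised independently by two antibodies. Does secreted S100A9 qualify? It is small, but well above the 3 kDa cutoff, and Tricine gels resolve it well. Heating in reducing buffer separates its usual complexes, and losses shared by both forms cancel because we read them in the same band.

The method also assumes that the rabbit antibody prefers the phosphorylated form, which secondary-only controls cannot show. Suppose it also bound unmodified S100A9. That contribution would rise threefold with total protein, pulling our ratio towards one, so it could understate an increase but could not create this one. An unrelated protein would have to run at 14 kDa, bind the antibody, rival abundant S100A9 in signal and rise more steeply with PMA. That is much less likely than increased phosphorylation after a strong kinase stimulus. A phosphatase-treated lane would document specificity.

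We divide six by three and report about a twofold increase in phosphorylation per unit of released S100A9, calculated within each culture. Alongside it we report threefold more total S100A9 and sixfold more phospho-signal. These figures do not give the absolute fraction phosphorylated.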